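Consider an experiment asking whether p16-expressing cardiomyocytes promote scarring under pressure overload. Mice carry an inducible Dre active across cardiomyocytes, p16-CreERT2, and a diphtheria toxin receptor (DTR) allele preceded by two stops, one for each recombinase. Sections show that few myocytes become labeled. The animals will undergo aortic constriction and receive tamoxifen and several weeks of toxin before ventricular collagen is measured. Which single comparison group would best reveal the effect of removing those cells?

A quick subtraction of Dre-negative controls could count bystander injury as an effect of removing the target. To see why, note that each driver alone leaves some cells behind one stop, where

unintended deaths ≈ population size × fraction recombined × probability of lethal leak.

Unless the stops are known to differ in tightness, expect the abundant myocytes to dominate. Call the resulting collagen L, the overload baseline B, and the true ablation effect E. Assuming that these roughly add:

- Triple-allele mice show B + L + E.
- Cre/DTR mice show B, so subtracting them gives E + L.
- Dre/DTR mice show B + L, so subtracting them gives E.

Therefore, choose Dre/DTR littermates. Because L requires both recombination and killing, they must receive identical tamoxifen and toxin, along with the surgery. Report that the p16 knock-in and Cre effects remain unmatched.

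Leak is a proposed mechanism resting on sparse liver evidence. Check for L by measuring cell death and collagen in unoperated, tamoxifen-treated Dre/DTR mice with and without the full toxin course.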